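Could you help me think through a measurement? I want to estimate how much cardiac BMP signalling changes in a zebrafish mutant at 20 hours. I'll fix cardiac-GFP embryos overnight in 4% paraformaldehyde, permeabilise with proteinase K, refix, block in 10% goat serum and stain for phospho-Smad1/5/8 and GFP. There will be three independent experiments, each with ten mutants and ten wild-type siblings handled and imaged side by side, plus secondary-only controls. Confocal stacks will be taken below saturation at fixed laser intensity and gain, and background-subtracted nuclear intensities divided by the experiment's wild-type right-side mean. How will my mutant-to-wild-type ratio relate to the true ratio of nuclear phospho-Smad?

The signal begins as phosphorylated Smad in cardiac nuclei. Before fixation it can be dephosphorylated or exported, but paraformaldehyde enters such small embryos quickly, and siblings experience the same delay. Crosslinking then masks some epitopes, and proteinase K exposes some while destroying others. Refixation retains what remains. These losses may be substantial, but they cancel in the ratio if the same fraction survives in both genotypes. A bias would require different digestion or access in the mutant, which is unlikely in stage-matched embryos with broadly similar anatomy.

Antibodies next label a fraction of the surviving epitopes, and the microscope collects a fraction of their light, losing some with depth. Staining efficiency and laser output could vary considerably between days. However, each experiment contains both genotypes and is divided by its own wild-type right-side mean, so a batch that is twice as bright doubles both numerator and denominator. Day-to-day variation therefore cannot readily create a genotype difference. Imaging below saturation preserves the bright end of the range, and GFP restricts measurement to cardiac cells.

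What does not cancel is additive signal left after subtraction. Secondary-only controls capture autofluorescence and secondary binding, but miss nonspecific primary binding, while nuclear outlines can admit a little cytoplasmic light. As a rough illustration, a residual equal to 10% of the specific wild-type signal would turn a true ratio of 0.50 into 0.55, or 2.0 into 1.9. It would have to rival the specific signal to conceal much of such a change, which is unlikely with clear nuclear staining.

The measured ratio should therefore track the true nuclear phospho-Smad ratio in direction and approximate size, probably with slight compression towards one, most noticeable if the mutant signal is nearly absent. Mutant and wild type should be compared on matching sides, so that the shared normaliser cancels and normal left–right asymmetry is not mistaken for a mutant effect.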